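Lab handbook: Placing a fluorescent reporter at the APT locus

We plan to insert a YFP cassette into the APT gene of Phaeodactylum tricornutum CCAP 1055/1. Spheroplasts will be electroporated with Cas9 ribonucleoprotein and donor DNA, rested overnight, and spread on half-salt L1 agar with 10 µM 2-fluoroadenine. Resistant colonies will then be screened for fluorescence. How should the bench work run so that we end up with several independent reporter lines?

1. Recover the cells without selection for 16 to 24 hours, so that editing can proceed.
2. Include 5 µg/ml adenine in the 10 µM 2-fluoroadenine agar. Without it, expect to lose nearly all resistant colonies, leaving few to screen. It helps freshly edited cells even though knockouts lack the enzyme that salvages adenine and this dose inhibits wild type.
3. Allow about two weeks at 18 °C for colonies to form.
4. Resistance alone does not prove insertion, so sequence both APT alleles and the insert junctions in fluorescent colonies.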